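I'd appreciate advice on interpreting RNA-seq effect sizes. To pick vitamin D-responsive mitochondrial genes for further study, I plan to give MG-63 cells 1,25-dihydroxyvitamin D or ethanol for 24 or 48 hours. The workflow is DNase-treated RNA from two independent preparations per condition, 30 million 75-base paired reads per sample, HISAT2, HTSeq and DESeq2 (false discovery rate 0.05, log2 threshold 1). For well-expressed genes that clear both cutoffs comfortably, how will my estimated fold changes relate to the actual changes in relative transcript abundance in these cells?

Selecting genes by significance and fold change can inflate their estimates, because those helped over the line by noise get kept. With two preparations per condition, that matters for weakly expressed or borderline genes. Yours have ample counts at 30 million reads and would pass with or without a lucky fluctuation, so selection adds little bias. Variation between preparations remains, and DESeq2's lfcSE gives an approximate measure of that uncertainty.

Against time-matched ethanol controls, your estimates should therefore track the actual changes in relative abundance well, with the right direction and roughly the right size, typically within a few tenths of a log2 unit. They are suitable for choosing follow-up genes.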